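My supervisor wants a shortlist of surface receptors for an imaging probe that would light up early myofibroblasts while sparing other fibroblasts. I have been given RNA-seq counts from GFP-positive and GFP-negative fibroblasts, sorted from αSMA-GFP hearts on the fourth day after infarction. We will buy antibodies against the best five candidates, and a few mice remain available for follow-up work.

Ordinarily I would rank receptors by fold change between the fractions, but that treats dark cells as αSMA-negative. At this stage, roughly 80% of myofibroblasts may be dark, even though close to 90% of green cells are real myofibroblasts. If myofibroblasts make up nearly half the dark fraction, a perfectly specific receptor would look only about twofold enriched. My top hits might instead mark just the subset that turns green first.

Those proportions rest on little evidence, so I will use the spare mice to co-stain αSMA and GFP at day 4 and count the protein-positive cells in the dark fibroblast gate. If they exceed about a tenth, the ranking needs new samples.

Day 10 should give better than 90% agreement each way, but our probe must work early. I will therefore sort fixed day 4 fibroblasts by αSMA antibody, comparing stained cells with those lacking both signals. I will test RNA preservation first and verify Acta2 depletion in the comparator before making fixation-compatible libraries. The antibody order can wait for that ranking.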